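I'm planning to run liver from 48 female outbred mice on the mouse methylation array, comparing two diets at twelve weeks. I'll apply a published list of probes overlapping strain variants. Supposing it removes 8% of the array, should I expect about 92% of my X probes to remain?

That estimate applies an overall rate to a small subgroup. An average dominated by everything else barely moves if the compilers left that subgroup out.

Autosomes dominate your 8%. If the list skips the X, you would keep more probes than predicted, and might read inherited sequence differences as methylation differences.

I can only suspect this for your mouse list, but human polymorphic lists do cover the sex chromosomes unevenly, probably reflecting their variant references. The Chen 2013 list for the 450K flags nothing on X or Y, while its cross-reactive partner covers both. Recent annotations flag around 150–180 X probes at frequencies above 1%, a number that won't transfer to mice.

So join your list to the mouse manifest and count unique probes per chromosome. That gives your expected loss directly. If the X count is zero, treat it as missing coverage and switch to a recent annotation with demonstrated X entries.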